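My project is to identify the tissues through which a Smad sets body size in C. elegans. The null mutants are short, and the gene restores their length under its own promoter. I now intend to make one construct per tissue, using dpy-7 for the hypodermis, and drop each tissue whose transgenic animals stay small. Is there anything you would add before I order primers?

The length you measure reflects both how a promoter supplies the Smad and which other tissues have it. Collagen promoters such as dpy-7 and rol-6 can therefore be active in the hypodermis while leaving worms short.

Order primers for elt-3 as your main hypodermal driver. Keep dpy-7 for a matched comparison, since it has worked for some groups and the ranking is unsettled.

Before dropping a tissue, co-inject its construct with the pharyngeal myo-2 and marg-1 constructs. If those animals gain more over their siblings than the pharyngeal pair alone provides, that tissue probably contributes.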